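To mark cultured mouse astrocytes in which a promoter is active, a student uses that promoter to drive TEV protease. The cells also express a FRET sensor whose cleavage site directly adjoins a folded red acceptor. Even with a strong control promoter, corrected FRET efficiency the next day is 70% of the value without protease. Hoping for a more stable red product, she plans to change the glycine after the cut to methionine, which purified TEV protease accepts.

**How much sensor has been cut?**
The fraction is approximately 1 − E(with protease)/E(without protease), where E is FRET efficiency, so only about 30% is cut. The neighboring fold probably limits access.

**What would methionine do?**
It could almost erase the response, because an already unfinished reaction reveals rate penalties that excess enzyme conceals in vitro.

**What should she build instead?**
She should keep glycine and follow it with roughly ten residues of charged spacer. Astrocytes may behave differently, so she should verify that modest protease eliminates FRET while red fluorescence persists.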